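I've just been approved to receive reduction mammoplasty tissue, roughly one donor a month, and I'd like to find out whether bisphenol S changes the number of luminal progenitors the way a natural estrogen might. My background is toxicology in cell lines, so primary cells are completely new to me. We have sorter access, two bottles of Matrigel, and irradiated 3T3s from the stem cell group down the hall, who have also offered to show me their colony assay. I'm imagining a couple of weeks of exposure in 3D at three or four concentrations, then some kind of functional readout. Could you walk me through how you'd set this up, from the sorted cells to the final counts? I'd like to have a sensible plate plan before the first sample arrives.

I'd expose densely seeded luminal progenitors alone in 3D, then count them by colony assay. Save the 3T3s for that assay, because in the gel they can raise progenitor frequency themselves and mask an estrogen effect. This may not hold in every lab, so pilot it first.

Sort viable, CD45/CD31-negative cells into mature luminal (EpCAM-high, CD49f-low) and progenitor (EpCAM-high, CD49f-positive) fractions, plating some progenitors immediately for baseline colonies. In a 96-well plate, seed 50,000 progenitors per well on 50 µl of polymerized phenol red-free, growth factor-reduced Matrigel, keeping one lot throughout. Establish for seven days in phenol red-free mammary medium such as SF7 with 100 µg/ml bovine pituitary extract, plus 10 µM Y-27632 for the first three days. Then withdraw the extract and treat for seven days.

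Use nine conditions in triplicate: vehicle, 10 nM estradiol, BPS at 1 nM, 100 nM, 1 µM and 10 µM, and 500 nM fulvestrant alone, with estradiol and with top-dose BPS to test receptor dependence. That takes 1.35 million cells. Match solvent at 0.1% or less, and refresh every two to three days. If yield is short, drop doses rather than changing density.

Release structures with dispase, trypsinize and count each well's viable cells. Plate 500 and 1,500 cells on collagen-coated 60 mm dishes with about 200,000 irradiated 3T3s, using your neighbors' medium without treatments. After eight to ten days, Giemsa stain and count compact luminal colonies blind. Report both colony frequency and total progenitors per well (frequency times cell yield), since frequency alone can hide expansion. Donors are your replicates, so aim for at least six and record age and hormonal status.

Use the first sample to pilot vehicle against estradiol, with and without feeders. Feeder-free vehicle wells should stay near baseline frequency. If freshly sorted cells survive poorly, try preculturing for three days before sorting. Check receptor staining and PGR, GREB1, H19 and ESR1 at 24 hours and day seven of treatment, since PGR alone can miss a response. If responsiveness is poor, try adding mature luminal cells 1:1 for their paracrine signals, or use unsorted tissue fragments, which retain it better. Freeze spare fragments from every donor, and avoid polycarbonate and thermal paper, which can introduce bisphenols.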